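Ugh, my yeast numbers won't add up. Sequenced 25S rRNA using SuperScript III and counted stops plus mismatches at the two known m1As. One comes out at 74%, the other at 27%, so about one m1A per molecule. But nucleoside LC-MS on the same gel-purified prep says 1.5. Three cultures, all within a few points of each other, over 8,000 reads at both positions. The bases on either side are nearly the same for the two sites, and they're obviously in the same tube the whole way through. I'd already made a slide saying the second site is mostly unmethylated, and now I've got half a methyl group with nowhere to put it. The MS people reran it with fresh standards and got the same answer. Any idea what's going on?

Your missing half methyl is most likely at the second site, or mostly so. SuperScript III sometimes reads through m1A and inserts the correct T, so those molecules look unmethylated. That makes 74% and 27% lower bounds, however deep or reproducible the data.

How often this happens can differ greatly between sites, even with similar flanking bases in the same molecule, possibly because of RNA folding. So the weaker signal doesn't establish lower methylation. Taking 1.5 at face value, a first site at 74 to 100% leaves 50 to 76% for the second, and the two could be equally methylated.

Two other things could contribute:

- Your library or pipeline may be losing signal. Truncated cDNAs disappear in size selection, and aligners can clip or discard mismatched reads. Check this by recounting with deletions and soft-clipped ends included, and make sure you score stops one nucleotide 3′ of the m1A.
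- The MS conversion to m1A per molecule may run slightly high, which fresh standards wouldn't necessarily fix. Ask whether normalising to each of the four main nucleosides, using the 25S base composition, gives the same answer.

The cleanest test is LC-MS on 25S from a bmt2 deletion, which lacks m1A2142, alongside your wild type. What remains is m1A645, and the difference estimates m1A2142. Use an isotope-labelled internal standard and allow roughly 10% error. Without that strain, isolate a fragment around each site by oligo protection and nuclease digestion, then run LC-MS on each. Avoid heating at alkaline pH, which converts m1A to m6A.

Dividing each site's RT signal by its measured occupancy then calibrates that site under your protocol. Short m1A oligos aren't a safe substitute, even with matching sequence, since the enzyme may treat native 25S differently.

For now, drop "mostly unmethylated" and change the slide to "RT signals 74% and 27% (lower bounds on methylation)", with the MS total beside it.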